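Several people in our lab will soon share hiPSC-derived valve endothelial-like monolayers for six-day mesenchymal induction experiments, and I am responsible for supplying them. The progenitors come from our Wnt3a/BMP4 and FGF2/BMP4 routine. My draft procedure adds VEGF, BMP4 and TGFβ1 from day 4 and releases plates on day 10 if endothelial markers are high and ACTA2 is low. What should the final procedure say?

Specify with VEGF alone, at 100 ng/mL in E6, and tell users to keep their controls in it until day 16. Your draft mixture can produce plates that meet the release criteria and then lose endothelial identity spontaneously, making everyone's induction seem weak.

Approve each line by comparing day-10 cells with induced and uninduced day-16 cells. The uninduced ones must preserve PECAM1, nuclear NFATC1 and cobblestone morphology without a substantial gain in mesenchymal transcripts. Make that check mandatory, because results elsewhere vary and the recipe may not suit every line.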